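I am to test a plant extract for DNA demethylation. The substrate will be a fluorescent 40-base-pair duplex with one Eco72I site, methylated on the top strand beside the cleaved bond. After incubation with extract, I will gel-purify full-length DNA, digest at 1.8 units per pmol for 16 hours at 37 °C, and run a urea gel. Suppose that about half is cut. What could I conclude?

My first worry would be breakage by extract nucleases, but purifying full-length DNA removes those fragments before the digest.

What I haven't established is the baseline. I am assigning a value of zero to something that has only been slightly altered. Such alterations often leave a little activity, which ample enzyme or time can magnify. Biotin researchers meet this when a crippled enzyme, overproduced, still makes enough vitamin for bacteria to grow, so that growth wrongly suggests an unharmed enzyme.

For me, the disabling change is one methyl group, and the opportunity is sixteen hours of digestion. Any cutting through that methyl would be credited to the extract, and I could report a demethylase that isn't there.

Reasoning alone won't tell me how much, but Eco72I is known to cut roughly half of hemimethylated DNA under these conditions, with either strand methylated. The reason is unknown. My supposed result would therefore be no evidence of demethylation.

I will take unmethylated, top-methylated, bottom-methylated and fully methylated duplexes through the procedure without extract. The first should cut completely and the last should resist. Since one half is only a rough figure, I will measure my own substrate's cut fraction in replicate, and pursue demethylation only if extract treatment raises cleavage clearly above it.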